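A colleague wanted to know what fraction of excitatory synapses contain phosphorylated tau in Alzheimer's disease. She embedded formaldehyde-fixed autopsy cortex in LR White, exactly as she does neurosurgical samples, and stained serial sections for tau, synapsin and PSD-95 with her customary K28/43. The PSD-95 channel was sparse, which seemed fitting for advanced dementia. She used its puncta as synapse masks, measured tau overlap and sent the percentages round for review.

The tau percentages cannot be used yet, because the masks are probably mostly background. K28/43 performs well on surgical cortex but can fail almost completely on identically embedded autopsy tissue, mimicking synapse loss. Other clones from the same immunization still find the protein.

She should titrate K28/77, K28/74 and K28/37 on several of her autopsy cases, including unaffected donors, and select one whose puncta reliably adjoin synapsin through successive sections. She can then rebuild every mask with that clone and remeasure tau. Any remaining claim of synapse loss needs confirmation with a second working clone.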